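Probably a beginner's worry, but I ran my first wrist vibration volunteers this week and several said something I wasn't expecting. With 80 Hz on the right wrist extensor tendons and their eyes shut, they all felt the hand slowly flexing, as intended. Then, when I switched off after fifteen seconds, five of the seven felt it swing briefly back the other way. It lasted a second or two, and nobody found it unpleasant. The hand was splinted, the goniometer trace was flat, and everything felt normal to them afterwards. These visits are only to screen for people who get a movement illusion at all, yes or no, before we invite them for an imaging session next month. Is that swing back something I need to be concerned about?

No, that brief swing back is a normal, well-known aftereffect of tendon vibration. When vibration stops, spindle firing in the extensors drops and the adapted system briefly reads this as movement the other way. Your flat goniometer trace fits a purely perceptual effect.

All seven felt the intended flexion, so all seven pass your screen, including the two who felt no reversal. Carry on as you are, and just tell future volunteers that they may notice a brief, harmless sensation when the vibrator stops.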